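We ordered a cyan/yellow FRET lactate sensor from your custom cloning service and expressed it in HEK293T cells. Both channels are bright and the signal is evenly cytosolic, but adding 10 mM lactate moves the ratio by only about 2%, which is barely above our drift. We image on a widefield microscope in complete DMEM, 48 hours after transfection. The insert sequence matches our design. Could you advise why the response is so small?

Most likely the sensor is nearly saturated before you add anything. HEK293T cells are very glycolytic, and their medium can reach 10 mM lactate or more within 48 hours.

Wash the cells into HEPES-buffered saline at pH 7.4 without glucose, serum or phenol red, and allow 15 to 20 minutes, ideally with perfusion. Record a baseline, apply 10 mM pyruvate to drive lactate out through the monocarboxylate transporters, wash, then add 10 mM sodium L-lactate. A clear swing between pyruvate and lactate confirms the diagnosis and gives you your working range.

If the response stays small, check background next, since it compresses ratio changes. Subtract a cell-free region from each channel, avoid saturated pixels, and confirm that you collect both emissions under cyan excitation. Reducing illumination should also help the drift.

The remaining possibility is the design itself, as a correct sequence can still give a weak sensor. Desalt a cleared lysate and titrate from zero to 50 mM lactate at constant pH, exciting near 430 nm and reading near 480 and 530 nm. A good response points back to cellular conditions, while a flat one calls for new linkers or an established sensor such as Laconic. Even that changes by only tens of percent at best, so average several cells.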